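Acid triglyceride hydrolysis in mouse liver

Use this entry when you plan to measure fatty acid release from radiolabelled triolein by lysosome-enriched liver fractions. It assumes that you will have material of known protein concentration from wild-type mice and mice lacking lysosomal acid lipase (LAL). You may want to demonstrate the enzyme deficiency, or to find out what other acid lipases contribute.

1. To demonstrate the deficiency, emulsify with 45 µM phosphatidylcholine/phosphatidylinositol (3:1 molar). This choice matters most. Negatively charged phosphatidylinositol favours LAL, whereas phosphatidylcholine alone makes complete knockouts look nearly normal.
2. To study other lipases, use 45 µM phosphatidylcholine, with parallel vehicle, 20 µM Lalistat 2 and 20 µM orlistat tubes. You need the LAL inhibitor Lalistat because about three quarters of wild-type activity remains sensitive to it on this emulsion. Orlistat blocks almost everything.
3. Dry the phospholipid with triolein (300 µM, with 10 µCi/ml tritiated triolein), and sonicate in 100 mM sodium acetate, pH 4.5, to disperse it. Add 5% fatty-acid-free albumin to bind the product.
4. Incubate 100 µl with 100 µl of sample (50 µg protein) for an hour at 37 °C. Extract the fatty acid to separate it from uncleaved substrate, and count it.
5. Probe both genotypes for lysosomal markers, since enrichment is poorer in knockouts.
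6. Report the deficiency from the mixed emulsion, and the other lipases from the Lalistat-resistant rate on phosphatidylcholine.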